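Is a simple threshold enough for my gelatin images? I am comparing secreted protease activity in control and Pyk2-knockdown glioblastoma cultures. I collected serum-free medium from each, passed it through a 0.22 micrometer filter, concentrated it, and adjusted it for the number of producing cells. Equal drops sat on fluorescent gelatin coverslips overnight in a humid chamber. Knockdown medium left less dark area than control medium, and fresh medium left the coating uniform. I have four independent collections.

Yes, a common threshold is suitable here. Dark area becomes misleading when cells growing on the gelatin pull it off the glass. Pyk2 knockdown can encourage that, and the resulting gaps then have to be scored apart from digestion. Your coverslips received only filtered medium, so there were no cells on them to pull. Your fresh medium blank also shows that the drops and handling left the coating intact.

Keep the exposure and background correction consistent. Pick a cutoff using intact gelatin and clearly digested patches, and apply it to an equally sized region at every drop. Calculate the percentage degraded as 100 times the dark area divided by the region's area. You have already adjusted for cell number, so do not divide by it again. Average replicate drops within each collection, then compare control and knockdown using the four collections as your independent replicates.

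If the decrease holds across collections, you can read it in the usual way: medium from the knockdown cultures has less gelatin-degrading activity under your assay conditions.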